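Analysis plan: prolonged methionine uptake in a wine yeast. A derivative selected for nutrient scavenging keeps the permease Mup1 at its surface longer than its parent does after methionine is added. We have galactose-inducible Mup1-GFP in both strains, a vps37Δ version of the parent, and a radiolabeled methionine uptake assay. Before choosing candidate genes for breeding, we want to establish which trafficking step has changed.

Surface permease levels reflect both departure and return, so persistent uptake alone cannot demonstrate slow endocytosis. For the uracil permease Fur4, cycloheximide triggers internalization and prevents detectable return. A routine drug chase can thus hide a recycling phenotype, while a deliberate comparison can expose it. The block is known for one cargo, mutant and dose over one hour, so we must validate it for Mup1.

Stage 1 will test the block in vps37Δ.

1. Induce with galactose for about 90 minutes, then chase in glucose for 20 minutes. Promoter shutoff alone will limit new synthesis.
2. Record uptake, then starve of carbon for about 60 minutes. Confirm that surface fluorescence disappears, and adapt the trigger if it does not.
3. Split the culture between glucose and glucose with 0.1 mg/ml cycloheximide.
4. Image and assay at about 3, 10, 30 and 60 minutes, reporting 100 × uptake / pre-starvation uptake.

We will proceed only if surface signal and uptake recover without the drug and fail to recover with it.

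Stage 2 will compare the derivative with its parent.

1. Begin with Mup1 at the surface. Add methionine to one portion and cycloheximide to another, verifying that the drug triggers Mup1 removal in the parent.
2. Follow fluorescence and uptake for up to two hours, washing away unlabeled methionine before each assay.
3. Plot percent initial uptake in cycloheximide on a log scale against time, and compare slopes as internalization rates.

Slower loss in the drug will point to impaired internalization. Normal loss in the drug with delayed clearance in methionine will point to increased recycling, plausibly through faulty multivesicular body sorting.

Because the stimuli differ, we will also check that surface Mup1 is normally ubiquitinated. As indirect support from Fur4, we will test that the variant does not worsen the 5-fluorouracil sensitivity of vps37Δ. Equal slopes will not be taken to exclude a small internalization defect.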